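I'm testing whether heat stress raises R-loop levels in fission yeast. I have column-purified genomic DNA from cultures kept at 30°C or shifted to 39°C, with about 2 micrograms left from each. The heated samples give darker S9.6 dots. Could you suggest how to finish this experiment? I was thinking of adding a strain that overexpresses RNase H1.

Start with the DNA you have. Double-stranded RNA can survive purification, even with RNase A, and bind S9.6. Overexpression would not resolve this, since in bacteria that contaminant can itself drop upon rescue.

Set up two 300 ng reactions per culture, one with RNase III and one with RNase III plus RNase H. Incubate for three hours at 37°C, repurify, and spot equally. Compare temperatures using the first signal minus the second, which should be almost absent. Include an enzyme-free reaction to learn how much RNA interferes in your yeast preparations.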